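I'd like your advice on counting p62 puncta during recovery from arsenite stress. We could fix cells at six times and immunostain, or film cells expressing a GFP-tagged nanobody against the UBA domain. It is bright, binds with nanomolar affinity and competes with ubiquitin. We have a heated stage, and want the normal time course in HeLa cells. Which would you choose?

The live probe would be bound to the subunits while you measure how they assemble. Such a probe can change what it reports, however far its epitope lies from the assembly domain. Here it could lower the count, making recovery look faster than it is.

One UBA nanobody disrupts p62 oligomers despite an intact PB1 domain, so that purified p62 elutes late, near a PB1 mutant. Its mechanism is unknown and yours may differ, though ubiquitin competition alone could also reduce puncta.

I would fix and stain. If you later need movies, first compare immunostained puncta in cells with and without the nanobody, each with and without bafilomycin A1. A deficit that survives lysosomal blockade argues against faster clearance. Also run p62 with excess nanobody by size exclusion beside K7A/D69A, and reject the probe if puncta fall or p62 shifts toward the mutant.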